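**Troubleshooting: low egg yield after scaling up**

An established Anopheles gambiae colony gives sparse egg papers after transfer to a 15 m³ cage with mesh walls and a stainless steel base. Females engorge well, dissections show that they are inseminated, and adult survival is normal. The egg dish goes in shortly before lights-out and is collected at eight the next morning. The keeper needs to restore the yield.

The usual response is to offer more blood and keep the room strictly dark, since females lay at night. Neither helps them find the dish. In a large, dark cage they often lay on a reflective floor, probably because it resembles water. The eggs may already be there, uncounted.

**Fix: shine a dim lamp on the dish for the whole night.**

1. Collect two to three days after feeding. Lay filter paper over a water-soaked sponge in a Petri dish about 16 cm wide. Open water is unnecessary.
2. Before dusk, set it next to the resting shelter, such as stacked damp clay bricks, preferably within reach of the door. One dish can serve several hundred adults in a cage this size.
3. Point a cool lamp at it, just bright enough to make it stand out, and keep spill off the steel. General twilight will not single out the dish, and a dark backing card may be useless without light.
4. Run the room lights as normal, making sure that their timer does not also cut the lamp.
5. Next morning, take out the dish, turn off the lamp and search the floor.

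**Confirm the fix.** Alternate lamp settings across comparable collections, including some with no lamp. Clean marked floor patches beforehand, count their eggs afterwards and scale up to the full floor area. Calculate capture as dish eggs / (dish eggs + floor eggs), and adopt the dimmest setting that keeps it high. Score hatching in about 200 eggs after three days. An established colony can reach 85–90%.

**Limits.** This advice rests on limited practical experience, and no best brightness or colour is known. If floor laying persists, try a matte floor covering. Productive small cages need no lamp. Validate it first for other species or for work requiring true darkness.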